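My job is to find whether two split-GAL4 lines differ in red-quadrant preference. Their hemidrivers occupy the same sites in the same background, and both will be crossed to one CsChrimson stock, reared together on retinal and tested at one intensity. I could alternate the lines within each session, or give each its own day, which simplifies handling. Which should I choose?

Neither schedule includes an empty driver, which makes me ask whether the procedure's side effects could pass for specific activity. Plant cuttings shaken without any drug can produce chromosome-doubled shoots, so comparing treated cuttings with untouched stock flatters the drug. Similarly, empty split-GAL4 flies with an effector can move toward red light, so comparing a line with zero can invent approach or hide avoidance.

But that requires one side of the comparison to lack the machinery. Here both sides have two hemidrivers at the same sites, the effector, retinal and light. Only the enhancers differ, and their consequences are what I'm asked about.

So I'll run just these two crosses, alternating them to keep day separate from genotype. With one index per group, I'll report the difference between the lines and its confidence interval.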